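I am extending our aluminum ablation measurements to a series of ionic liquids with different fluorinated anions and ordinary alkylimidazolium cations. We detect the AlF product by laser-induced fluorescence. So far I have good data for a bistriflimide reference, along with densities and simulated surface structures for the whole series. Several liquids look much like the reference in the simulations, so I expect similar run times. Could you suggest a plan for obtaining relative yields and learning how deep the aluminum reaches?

Build the schedule around a measured response for each anion. Liquids with similarly exposed CF₃ groups can differ more than tenfold in AlF yield, so the simulations cannot set your run times, even with a modest safety margin.

1. Assign each liquid a signal ratio r against bistriflimide with the same cation. Begin with 0.07–0.10 for triflate, although it can look much like the reference in simulations. Use 0.9–1.3 for tetrafluoroborate, although it can expose far less fluorine.

2. Pilot every untested anion before fixing dates, allowing for a signal more than ten times weaker than exposure predicts. Strong coordination is a warning sign only, since aluminum capture has not been demonstrated.

3. Lengthen the reference averaging time by 1/r if signal shot noise limits you, or 1/r² if background does. For r = 0.07, that means about 14 or 200 times longer, so one liquid may consume most of your booking.

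4. Begin weak producers at high fluence. At 532 nm, expect strong signals to roughly triple between 11 and 42 J/cm². Triflate may be measurable only at the upper setting.

5. Interleave sample and reference at identical fluence. Integrate over ablation–probe delay, cutting off before AlF rebounds from the walls.

6. Repeat any surprisingly low yield with liquid from an independent source, verified by proton and fluorine NMR.

7. For depth, measure at two fluences and compare yield ratios with two limits. The bulk limit is fluorine number density. The surface limit is fluorine's share of solvent-accessible area, counting only atoms first hit by a 0.18 nm radius probe dropped along the beam. Expect bistriflimide and tetrafluoroborate nearer the bulk limit. Movement toward the surface limit at lower fluence suggests shallower sampling, while a yield far below both indicates chemistry.

The starting values cover only three anions and two cations on one apparatus, and the reactive plume species is unidentified. Confirm them in your first runs, and do not apply them to other projectiles or fluorinated cations.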